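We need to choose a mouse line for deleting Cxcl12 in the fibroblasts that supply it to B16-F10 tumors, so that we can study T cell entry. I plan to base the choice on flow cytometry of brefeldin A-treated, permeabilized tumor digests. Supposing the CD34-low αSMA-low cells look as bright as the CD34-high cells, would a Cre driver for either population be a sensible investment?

That brightness comes from antibody binding both within cells and on them, and for CD34-low αSMA-low fibroblasts in these digests, most is on the surface. Deletion acts on a cell's own gene, so you need evidence of expression before breeding. Divide each digest, stain cold intact cells and permeabilized cells with the same antibody and matched background controls, and measure Cxcl12 RNA by subset. Make the CD34-high population, where transcript is enriched, your first target. Invest in a mostly surface-stained population only if it also shows ample transcript.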